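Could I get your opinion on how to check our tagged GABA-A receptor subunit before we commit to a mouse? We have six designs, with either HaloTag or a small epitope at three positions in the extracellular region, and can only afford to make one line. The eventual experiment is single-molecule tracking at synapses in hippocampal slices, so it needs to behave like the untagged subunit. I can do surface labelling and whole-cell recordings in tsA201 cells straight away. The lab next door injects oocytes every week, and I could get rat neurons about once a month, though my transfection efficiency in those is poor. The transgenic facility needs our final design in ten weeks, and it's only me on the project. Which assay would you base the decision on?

I'd base the decision on the rat neurons. Your experiment depends on synaptic targeting and on competing with native subunits for assembly, and a tag can disturb either while looking normal in tsA201 cells or oocytes. Poor transfection is fine, because imaging needs only a few isolated cells per coverslip.

Book the next two preps now. Meanwhile, spend two or three weeks in tsA201 cells eliminating designs with poor labelling or altered GABA responses. Confirm that the tagged subunit is incorporated: for gamma2, use diazepam potentiation and low zinc sensitivity, since alpha and beta form channels without it. I'd skip the oocytes unless patching becomes the bottleneck.

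Take the best two or three into hippocampal neurons, or all six if the first prep arrives early. Transfect at about 7 days in vitro, using a modest promoter such as synapsin and roughly 0.1 to 0.3 micrograms of construct per 24-well coverslip, plus a cell fill. At 14 to 18 days, label live with a cell-impermeant Halo ligand or a Fab or nanobody, since whole antibodies crosslink receptors. Then fix and stain for gephyrin and VGAT. Compare synaptic enrichment and cluster size, blinded, in 15 to 20 cells per design, using a subunit antibody to benchmark against the untagged construct and untransfected neighbours. Favour dim cells, as overexpression pushes receptors outside synapses.

Use the second prep to repeat the best two, check that tracked receptors slow down at synapses, and record miniature IPSCs if time allows. Native subunits can hide a functional defect, so those recordings are most informative with knockdown and replacement. That should finish around week nine. If a prep fails, buy cryopreserved neurons.

If designs tie, I'd take HaloTag, because its small, bright dyes penetrate slices better than antibody probes. If it measurably reduces clustering, take the epitope.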